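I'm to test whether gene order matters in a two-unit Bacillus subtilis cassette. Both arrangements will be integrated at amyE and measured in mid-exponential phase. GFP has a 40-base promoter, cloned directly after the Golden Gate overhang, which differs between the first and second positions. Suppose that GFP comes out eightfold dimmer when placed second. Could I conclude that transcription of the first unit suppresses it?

Reordering changes two things together: the neighbouring gene and the few bases adjoining a short promoter. Those bases can matter in their own right, probably because RNA polymerase contacts DNA upstream of the -35 box. On E. coli plasmids, changing the CIDAR MoClo scar from A to E weakens J23100 about twelvefold.

My overhangs could therefore account for the entire difference, and I'd be reporting interference between genes that never interfered. I can't assume that Bacillus or this promoter behaves that way, even in direction, but I couldn't exclude it either.

So I'd conclude only that the constructs differ. To separate the explanations, I'll integrate GFP alone behind each overhang. If four bases are responsible, the gap should persist without the other unit. For the order experiment itself, I'll keep the same junction before GFP in both arrangements. If the kit prevents that, a supposedly inert designed spacer is no safe substitute. I'll try random 36-base spacers behind the weaker junction, screen about two plates for the first-position brightness, and require my pick to read alike behind both overhangs in Bacillus.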